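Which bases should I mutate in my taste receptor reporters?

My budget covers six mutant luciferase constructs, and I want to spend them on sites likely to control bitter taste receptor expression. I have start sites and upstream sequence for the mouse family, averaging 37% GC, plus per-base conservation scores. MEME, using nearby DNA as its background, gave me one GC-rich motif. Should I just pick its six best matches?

Revisit the candidate list before ordering. A background drawn from AT-rich DNA makes short AT-rich sites seem unsurprising, so your search may have skipped elements worth mutating. The most important change is to discover motifs under two backgrounds and account for composition later.

1. Drop recently duplicated genes. Use the first 200 upstream bases, then try 500.
2. Make one background from a few kilobases around your start sites and another from every mouse promoter. Run MEME with each, changing nothing else. Add a word-enumeration tool such as Weeder, and keep the candidates from all runs.
3. Mask the dominant motif and rerun, masking an equal length in controls. This cannot substitute for the second background.
4. Scan with the candidates and known binding matrices. Loosen a threshold only if the peak near the start site grows with little gain in distant matches.
5. Count k proximal sites and m sites in an equally long window immediately upstream. Apply a one-sided binomial test with k + m trials and probability 0.5.
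6. Generate 10,000 dinucleotide-preserving shuffles. Enrichment is the real count divided by the shuffled mean, and p is the fraction of shuffles that equal or exceed the real count.
7. Test whether site bases are more conserved than the remaining promoter bases with a one-sided rank-sum test. Correct all three tests for the number of motifs.

Spend your constructs on conserved, proximal instances of motifs that pass all three. Plot positions before discarding others, because narrow peaks and GC gradients can defeat the window comparison. A motif seen only under the all-promoter background may be an artifact until tested.

The evidence for this approach comes from a single gene family, and your family is small, so weak sites may still escape. See whether your settings find any established elements before trusting a blank result.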